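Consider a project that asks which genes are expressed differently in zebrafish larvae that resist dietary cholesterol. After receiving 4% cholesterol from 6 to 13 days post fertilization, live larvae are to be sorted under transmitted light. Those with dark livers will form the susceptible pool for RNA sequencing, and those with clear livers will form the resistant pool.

The sorting schedule determines what these pools mean. On day 14, fed or fasted, roughly a quarter to a third of such larvae look clear. On day 15, after 48 hours without food, almost none do, while larvae on control food remain clear. An early "resistant" pool would thus consist largely of animals that would have darkened on the longer schedule. Fasting itself alters gene expression, so all pools, including control-fed siblings, need identical treatment. Raise extra larvae because clear ones will be scarce, fast them all for 48 hours, and sort on day 15.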